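One cut near the front of the chain turns trypsinogen into active trypsin. Now, if you replace that front piece so that another protease makes the cut, yield and activity both disappoint. You might try site after site, when the trouble is the piece you discarded, which possibly helps the protein fold or display the site.

Take another enzyme, the one that joins isoleucine to its transfer RNA. Mutate its proofreading pocket and, in some species, the joining slows severalfold as well. We don't know why, but you could easily blame that slowness on absent proofreading. In both examples, the experimenter has taken away more than was intended.

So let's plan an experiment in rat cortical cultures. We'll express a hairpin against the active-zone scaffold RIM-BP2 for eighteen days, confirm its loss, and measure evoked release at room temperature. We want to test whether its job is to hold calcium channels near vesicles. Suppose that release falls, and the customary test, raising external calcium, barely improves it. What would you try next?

Before you add still more calcium, notice that we've verified only the loss we ordered. In a system of mutually dependent parts, others can disappear with it, and their jobs get attributed to the target. Our hairpin is like that proofreading mutation, and vesicle priming could be the second reaction that suffers. We might announce that the scaffold primes vesicles itself, when the cells are merely short of a priming protein.

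Fly motor neurons give us grounds for suspicion. There, sustained knockdown of the corresponding gene, Rbp, removes about half the mRNA for the priming factor Unc-13, and cac and Rim decline too. Whether rat neurons follow suit needs testing, and a clean off-target list won't answer it.

So measure the partners next: Munc13-1 first, then RIM1 and the calcium channels, by qPCR and synaptic staining against a non-targeting hairpin. Include a direct Munc13-1 knockdown as your yardstick. If Munc13-1 is depleted, confirm that with a non-overlapping RIM-BP2 hairpin, then restore it and see how much release returns.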